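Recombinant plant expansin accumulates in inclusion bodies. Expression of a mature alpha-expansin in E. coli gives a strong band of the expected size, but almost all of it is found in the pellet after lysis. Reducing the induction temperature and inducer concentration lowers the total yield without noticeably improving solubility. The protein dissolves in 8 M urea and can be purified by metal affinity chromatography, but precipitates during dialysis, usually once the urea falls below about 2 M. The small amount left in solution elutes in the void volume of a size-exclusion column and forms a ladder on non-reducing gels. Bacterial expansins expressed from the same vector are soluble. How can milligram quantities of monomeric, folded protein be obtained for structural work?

The best prospect is to move to a eukaryotic secretory host. The ladder points to scrambled intermolecular disulfides: alpha-expansins have several conserved disulfides that the E. coli cytoplasm cannot form properly, whereas the commonly studied bacterial expansins do not depend on them. Collapse of the ladder with DTT would confirm this. Alpha-expansins are difficult in every host, so screen at small scale first.

1. Try transient expression in Nicotiana benthamiana, using a signal peptide, a cleavable C-terminal tag and the p19 silencing suppressor. Test several homologues, since yields vary widely, and harvest after four to six days. Extract the wall pellet with 1 M NaCl, because bound expansin is easily discarded with the debris. Milligrams may require hundreds of grams of leaf.

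2. Use secretion from insect cells or Pichia if plant facilities are unavailable. Pichia is cheaper, but yields are often low and any added glycans may need trimming with Endo H.

3. Run one redox refolding screen in the meantime. Reduce the protein fully in 6 M guanidine hydrochloride with 20 mM DTT, remove the DTT and dilute rapidly to 10 to 50 µg/mL in cold 50 mM Tris, pH 8 to 8.5, with 0.5 M arginine, 2 mM reduced glutathione and 0.5 mM oxidised glutathione. Vary the pH and glutathione ratio, and allow one to three days. Exchange into mildly acidic buffer, then concentrate by cation exchange if the protein is basic. SHuffle cells or periplasmic export are also cheap to test, though less likely to succeed.

Judge each route by a monomeric size-exclusion peak, a single non-reducing band and extension of heat-inactivated cucumber hypocotyl walls at pH 4.5. Solubility alone can mislead, especially with fusion partners. Include about 0.3 M NaCl during size exclusion to limit sticking.

If none delivers, native alpha-expansin can be purified from cucumber hypocotyl walls, although yields are small. If a beta-expansin would answer the structural question, maize pollen provides milligram quantities.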